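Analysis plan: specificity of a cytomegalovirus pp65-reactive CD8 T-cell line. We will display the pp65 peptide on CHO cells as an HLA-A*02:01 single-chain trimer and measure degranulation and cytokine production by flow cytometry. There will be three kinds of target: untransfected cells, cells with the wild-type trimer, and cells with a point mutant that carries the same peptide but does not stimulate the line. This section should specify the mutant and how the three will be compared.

The customary choice would be K66A, a hotspot mutation that silences many HLA-A2-restricted T-cell receptors (TCRs). However, K66A trimers on CHO cells still activate a hepatitis B E183-specific line, so adopting it unchecked could put an agonist in our negative arm.

We will start with V152E, which silences both that line and an unrelated HIV Gag-specific TCR. Its effect is established for only those two specificities, so the first analysis will determine whether it works for ours.

1. We will introduce V152E, counting from the first residue of the mature heavy chain, into the pp65 trimer itself. A trimer with an irrelevant peptide would be silent regardless and could not reveal lost recognition.
2. We will express mutant and wild type transiently, in separate cells, and stain for total surface HLA-A2. Responses will be interpreted only at matched expression, since a scarce agonist can look silent.
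3. We will coculture each kind of target with the line for three hours and measure CD107a, IFN-γ and TNF.
4. The mutant will pass if wild type activates the line while the mutant resembles untransfected cells on all three readouts. A response that is reduced but still above that background will count as remaining activity.
5. If activity remains, we will screen other helix substitutions by the same procedure.
6. We will confirm the loss of activation in stable clones.

A pass will be reported as loss of activation, because these assays do not measure TCR binding. It will apply to the mutant expressed alone, and will not justify using it as inert filler on cells that also carry an agonist.

V152E will become the negative arm once it passes in both transient transfectants and stable clones. The main comparison will wait until a mutant has done so.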